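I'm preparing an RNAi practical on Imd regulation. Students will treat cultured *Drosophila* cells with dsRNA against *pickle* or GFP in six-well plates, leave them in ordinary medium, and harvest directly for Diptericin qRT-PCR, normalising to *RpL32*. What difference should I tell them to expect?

Using Diptericin to detect a missing brake resembles a design that can fail. A reporter that the control already drives near its limit has little further to go. That probably explains why, six hours into a strong *Providencia rettgeri* infection, Diptericins can miss Pickle loss while *Attacin D* shows it. Toll input, depending on the stimulus, can also mask this Relish-only repressor. Labs disagree somewhat, so people infecting flies should check their readout.

Your cells, however, receive no immune stimulus. The controls sit far below full induction, and in unstimulated cells Diptericins report Pickle depletion well.

Tell the students to expect a large rise, potentially thousands of times the control level, with the size depending on the cells and the knockdown. Run the practical as written, and have them calculate 2^(−ΔΔCt) against the GFP wells.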